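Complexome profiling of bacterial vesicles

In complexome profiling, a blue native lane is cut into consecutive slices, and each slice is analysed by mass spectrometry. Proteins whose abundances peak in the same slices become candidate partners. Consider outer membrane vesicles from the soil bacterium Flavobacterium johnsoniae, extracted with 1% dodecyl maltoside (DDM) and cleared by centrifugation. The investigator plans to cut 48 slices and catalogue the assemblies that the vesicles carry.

The spectrometer cannot restore a separation that the gel failed to achieve. Loaded directly, a clear vesicle extract may spread each protein across many slices, producing broad profiles that conceal real associations. Membrane lipid is thought to be responsible, as it no longer pellets after solubilisation.

The extract should therefore be washed before electrophoresis. It is diluted roughly tenfold with cold native sample buffer containing 0.5% DDM and reduced to its initial volume on a regenerated cellulose ultrafilter rated at 100 kDa. This cutoff holds back large complexes without greatly concentrating the detergent. Brief spins near 3,000 × g, separated by gentle mixing, are a reasonable starting point. A second cycle in 0.1% DDM is optional. Protein is then measured afresh, and dye is added immediately before loading.

Neither the lipid explanation nor the benefit across species is established. Before committing instrument time, one should inspect equally loaded lanes of unwashed and washed material and select the mildest treatment that resolves well. Small proteins may be lost to the filtrate, while new, lighter subcomplexes suggest dissociation.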